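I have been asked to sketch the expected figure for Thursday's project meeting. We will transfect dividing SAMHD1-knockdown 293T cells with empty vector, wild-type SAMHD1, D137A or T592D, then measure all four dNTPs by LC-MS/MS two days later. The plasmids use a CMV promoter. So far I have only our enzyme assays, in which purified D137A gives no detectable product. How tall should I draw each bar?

My first impulse is to draw D137A level with empty vector, but I should ask what the mutation breaks. It damages an allosteric site and leaves the catalytic site intact. Regulatory mutants like this can look dead in a tube and still deplete dNTPs when overexpressed. Abundant protein, cellular GTP or leftover endogenous subunits might compensate, although those explanations are untested.

So I will draw empty vector high, wild type low, T592D near wild type, and D137A in between, with its height marked as uncertain.

That leaves our design without a hydrolase-dead protein. I will add the catalytic mutant D207N, match its expression by immunoblot, and expect it near empty vector.

For each dNTP, I will calculate retained depletion as R = (empty vector − mutant) / (empty vector − wild type), with uncertainty from independent transfections. Zero means no depletion and one means wild-type depletion. R describes pools, so I cannot quote it as a fraction of catalytic rate.

The evidence is thin and labs disagree, so I will propose a pilot to check this ordering.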